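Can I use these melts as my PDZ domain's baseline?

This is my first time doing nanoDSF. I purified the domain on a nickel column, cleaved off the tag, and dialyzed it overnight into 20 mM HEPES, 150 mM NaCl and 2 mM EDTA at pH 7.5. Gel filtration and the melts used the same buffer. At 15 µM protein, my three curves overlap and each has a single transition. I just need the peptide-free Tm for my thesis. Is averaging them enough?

Best answer: The usual approach is to melt the purified stock and average the midpoints, and its weakness is that it can count stabilization by stray metal as the protein's own. Surface histidines and carboxylates can retain nickel or zinc even on a domain with no functional metal site. Overlapping curves would not expose that. In a buffer without a chelator, you would compare untreated material with Chelex-treated protein and buffer.

Your recipe already deals with it, though. The domain spent the night in 2 mM EDTA, went through gel filtration in it, and was melted with the chelator in more than hundredfold excess. At pH 7.5, EDTA binds those metals far more tightly than incidental surface sites do. Your domain also needs no structural metal, so you haven't removed part of its native fold.

Go ahead and average the three Tm values. Give the standard deviation, say that they are technical replicates, and list the protein concentration, heating rate and complete buffer. You don't need an extra resin experiment.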